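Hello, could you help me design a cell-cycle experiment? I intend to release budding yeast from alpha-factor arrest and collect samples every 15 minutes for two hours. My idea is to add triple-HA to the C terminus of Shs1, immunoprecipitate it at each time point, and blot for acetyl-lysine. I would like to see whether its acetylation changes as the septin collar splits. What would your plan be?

Keep Shs1 free of tags, and run the time course in a Cdc11-GFP strain. Small as it is, triple-HA makes the Shs1 acetyl-lysine signal much fainter, as does C-terminal GFP. Your proposed curve would understate acetylation, and weaker time points could disappear into background.

At each interval, isolate septin complexes with anti-GFP beads and split the eluate between a Western and a silver stain. Include one preparation lacking Shs1 to locate its band. Then plot the native band's acetyl-lysine signal per amount of Shs1 against time, marking when the collars split.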